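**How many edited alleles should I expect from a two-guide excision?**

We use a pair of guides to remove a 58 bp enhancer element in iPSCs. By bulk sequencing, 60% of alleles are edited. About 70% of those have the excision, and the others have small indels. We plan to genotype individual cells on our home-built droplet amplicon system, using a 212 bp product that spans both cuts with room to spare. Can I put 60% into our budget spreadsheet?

**Best answer:** Put in 18% until you have validated that amplicon. Droplet genotyping can miss many deletions beyond roughly 40 bp even when both primers still bind. Your excision leaves 212 − 58 = 154 bp, and I would distrust anything under about 170 bp. You might expect the shorter product to win, but it may be recovered too weakly to be called in each cell.

The cautious forecast is your small-indel frequency. With edited fraction E and long-deletion share L, that is E × (1 − L) = 0.60 × 0.30 = 18%. If your pipeline discards missed alleles instead of calling them wild type, it becomes 0.18 / (1 − 0.42), or 31%. Neither figure includes the excision you actually want, so simply adding cells may not help.

This warning rests on little evidence, and your rig may differ. Split one sample between bulk and droplet assays, and compare deletion sizes. If excisions are depleted, inspect raw junction reads, per-cell depth and uncalled cells. Also try a longer amplicon whose reads reach the junction, though that remedy is unproven.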